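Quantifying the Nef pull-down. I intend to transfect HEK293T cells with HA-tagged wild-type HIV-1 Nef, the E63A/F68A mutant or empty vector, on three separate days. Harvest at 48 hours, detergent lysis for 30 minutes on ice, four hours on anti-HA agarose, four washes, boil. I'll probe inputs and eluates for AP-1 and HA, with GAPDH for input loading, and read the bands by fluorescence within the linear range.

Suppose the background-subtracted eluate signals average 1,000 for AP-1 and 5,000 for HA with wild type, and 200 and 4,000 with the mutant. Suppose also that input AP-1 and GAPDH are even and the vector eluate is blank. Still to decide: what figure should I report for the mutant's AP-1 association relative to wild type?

The vector eluate is blank, so there is no appreciable AP-1 sticking to the beads to subtract. Even input AP-1 and GAPDH mean that the lysates offered comparable amounts of AP-1. With the bands in the linear range, I can compare signal ratios between samples.

The raw AP-1 signal for the mutant is 200/1,000, or 20% of wild type. Could that simply be because the substitutions lower the amount of Nef in the cells? To explain a fivefold drop with binding unchanged, there would need to be roughly fivefold less mutant Nef on the beads. The eluate HA signal measures this directly, and it is 4,000 against 5,000, or 80% of wild type. That much bait with normal binding should bring down about 800 units of AP-1, and I have 200. The bait difference is modest, and dividing by eluate HA accounts for it, whether it comes from expression or capture.

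For wild type, AP-1 per unit of recovered Nef is 1,000/5,000 = 0.20.

For the mutant, it is 200/4,000 = 0.05.

The mutant relative to wild type is therefore 0.05/0.20 = 0.25.

GAPDH serves as the input loading check and does not enter this calculation. For the final graph, I'll calculate the same ratio within each day's experiment, setting that day's wild type to 100%, and show the three values with their mean and spread. That mean may differ slightly from the figure obtained from averaged signals.

On these numbers, I'll report that E63A/F68A retains 25% of wild-type AP-1 association, normalized to immunoprecipitated Nef, which is a fourfold reduction.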